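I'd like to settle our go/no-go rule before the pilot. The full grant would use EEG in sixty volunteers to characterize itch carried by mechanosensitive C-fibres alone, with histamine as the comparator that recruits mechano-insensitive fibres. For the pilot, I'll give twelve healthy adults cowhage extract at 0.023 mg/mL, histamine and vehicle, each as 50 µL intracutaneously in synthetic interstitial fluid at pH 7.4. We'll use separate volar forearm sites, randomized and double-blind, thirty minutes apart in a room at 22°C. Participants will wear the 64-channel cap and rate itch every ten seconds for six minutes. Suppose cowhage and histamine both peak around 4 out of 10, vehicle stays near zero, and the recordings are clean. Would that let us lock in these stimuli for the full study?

That result would show that you can evoke matched itch and record cleanly, so I'm looking for what else the grant depends on. Vehicle near zero argues against the needle, volume or pH explaining the ratings. Carryover should be limited by separate sites and thirty minutes, and randomization spreads what remains. Twelve people is reasonable for feasibility, and 22°C raises no particular concern.

The harder part is the word "alone". Cowhage's reputation for selectively driving mechanosensitive C-fibres comes from spicules, which deposit tiny amounts of protease very superficially at a few points. You would be injecting 50 µL of extract into the dermis, exposing a larger volume, deeper endings and mast cells. That could recruit mechano-insensitive fibres, either directly or through released mediators. I can't say that it will, and 0.023 mg/mL doesn't settle the matter, because concentration alone doesn't tell us which endings are reached. But the selectivity can't simply be carried over with the plant's name.

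Would your pilot notice? Both pathways produce itch, so equal ratings wouldn't separate them. Clean EEG wouldn't identify the afferents either, and the vehicle controls for the injection without testing what the extract does at that depth. You could pass every criterion and then study sixty people with two overlapping stimuli.

There is an inexpensive way to look. In human skin, a spreading axon-reflex flare depends mainly on mechano-insensitive fibres. Histamine produces one, whereas cowhage spicules typically produce little or none. Substantial flare around the extract would therefore undermine your premise, while its absence would support selectivity without proving that those fibres are silent.

So I'm confident that ratings and clean recordings aren't enough to lock in the stimuli. Add laser Doppler or speckle imaging of flare at every site, and include a cowhage spicule site as the reference. Go ahead with the extract only if histamine gives a clear flare and the extract, at comparable itch, stays within a prespecified margin of vehicle and spicules beyond the injection bleb. In that case describe it as predominantly mechanosensitive, and otherwise build the full study around spicules.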